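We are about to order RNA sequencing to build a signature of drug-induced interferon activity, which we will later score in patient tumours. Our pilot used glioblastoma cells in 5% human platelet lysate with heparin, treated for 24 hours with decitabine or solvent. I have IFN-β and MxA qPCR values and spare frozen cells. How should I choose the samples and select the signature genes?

Normally you would keep the genes that rise over solvent, but platelet lysate may have switched on interferon genes in both groups. Your signature could lose its most relevant members, and using less lysate would not guarantee a resting control.

Before sequencing, grow cells for two or three passages in 10% fetal bovine serum (FBS) without heparin, beside a lysate culture. Compare untreated cells in FBS, FBS plus heparin and lysate, at matched density after 24 hours, using three independent cultures. Measure phospho-STAT1 against total STAT1 and a loading control. Express all IFN-β and MxA values as 2^(−ΔΔCt) relative to the FBS solvent wells, so that any baseline gap stays visible.

Extend adaptation until the baseline is low and steady, and verify responses to interferon and transfected poly(I:C). Then bank the cells, sequence drug and solvent samples from one FBS lot, and select genes from that contrast. The lysate effect is not established across lines, so your original design is fine if both media are equally quiet and similarly responsive.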